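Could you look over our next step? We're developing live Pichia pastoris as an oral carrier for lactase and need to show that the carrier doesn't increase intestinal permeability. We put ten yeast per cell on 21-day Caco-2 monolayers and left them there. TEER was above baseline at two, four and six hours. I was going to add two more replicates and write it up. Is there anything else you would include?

Every reading was taken with live yeast on the cells, within six hours of dosing. In that window yeast commonly drive TEER upward, possibly by accumulating on the surface, even when junctions are loosening. Your data therefore leave permeability unresolved, and I would spend those replicates on a tracer assay.

First, compare medium, your carrier and harmless Saccharomyces, with both yeasts at 0.1 and 10 per cell. Evidence across species is limited, and this will show whether yours follows the pattern.

Most importantly, include apical Lucifer Yellow at 1 mg/mL from the outset. Follow basal fluorescence F (425 nm excitation, 540 nm emission) hourly from time zero for at least seven hours, longer if a pilot shows slow accumulation. Work out 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Anything dependably above 100 means increased permeability, while an early null settles nothing.

Finally, assay cell death, stain ZO-1, and blot membrane ZO-1 and occludin at your three existing time points. Where proteins and flux agree, write up their answer regardless of TEER.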